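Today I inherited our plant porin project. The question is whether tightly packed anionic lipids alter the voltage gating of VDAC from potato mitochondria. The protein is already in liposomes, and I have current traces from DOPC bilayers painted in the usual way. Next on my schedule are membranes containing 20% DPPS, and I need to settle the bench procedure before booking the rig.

DPPS barely dissolves in decane, so painting may leave it behind, while substituting DOPS would remove the packing I want to study. I will instead make a 30 mM lipid suspension in water, combine 5 µL with 1 µL of porin liposomes, and vacuum-dry it over the aperture for an hour. Then I will fill the cup with buffer, press on top to unplug the hole, fill the other chamber, and brush on plain decane to reseal. Controls get identical treatment. Drying might damage VDAC, so I will first check for normal gating in DOPC.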